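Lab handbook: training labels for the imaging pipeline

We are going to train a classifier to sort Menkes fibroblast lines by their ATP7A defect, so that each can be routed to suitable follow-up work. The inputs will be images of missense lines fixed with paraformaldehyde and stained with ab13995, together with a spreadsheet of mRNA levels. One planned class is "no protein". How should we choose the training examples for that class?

1. Label dark lines "unstained" initially. Around a third of such missense lines have normal Western bands, so equating darkness with absence would train that error into the classifier.
2. Blot each beside healthy and ATP7A-deleted cells, which provide references for normal and absent protein.
3. Include lines with normal mRNA, because they may or may not contain protein.
4. Reserve "no protein" for lines without a detectable band. Label those with normal bands "protein present, location unresolved".
5. Have the finished pipeline send new unstained lines for blotting, since darkness fits either group.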